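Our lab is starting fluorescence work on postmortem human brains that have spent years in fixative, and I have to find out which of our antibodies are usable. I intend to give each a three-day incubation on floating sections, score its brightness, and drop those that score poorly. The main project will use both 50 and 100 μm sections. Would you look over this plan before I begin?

Put every weak performer through one or two more 72-hour rounds of freshly made primary before dropping it. A single incubation rejects usable antibodies, possibly because they are exhausted or slowed in heavily fixed tissue, and the resulting faint rim passes for a destroyed epitope.

Budget eleven days, with no retrieval or clearing. Begin with 18–24 hours of ultraviolet exposure in PBS so that autofluorescence won't mask modest signals. Follow with 0.3% Triton X-100 for half an hour and two hours of blocking with 2% horse serum added. Run each primary round on a shaker at 4 °C, at an ordinary dilution such as 1:200. Expect difficult antibodies to need two rounds at 50 μm and three at 100 μm. After washing, give two hours of room-temperature secondary, renewed once for the thicker sections.

Score morphology and evenness through depth as well as brightness. These schedules have limited support, so compare round numbers on neighboring sections, including your oldest material and no-primary controls. Replace antibodies that still fail after round three.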